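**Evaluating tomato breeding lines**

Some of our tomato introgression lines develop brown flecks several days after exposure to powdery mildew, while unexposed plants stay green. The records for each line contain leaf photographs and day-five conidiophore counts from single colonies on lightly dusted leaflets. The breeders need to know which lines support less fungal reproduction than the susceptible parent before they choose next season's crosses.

1. Inoculate lines and parent heavily, starting near 100 conidia/mm², because sparse inoculum can delay flecking and hide resistance.
2. Harvest around day seven, about three days after flecks appear, since earlier counts can precede any effect. Pilot both settings, which are borrowed from Arabidopsis.
3. Stain, count conidiophores in random fields, and divide by the area examined, because colonies merge. Retain dead and empty fields to avoid overestimating reproduction.
4. Keep a sparse, day-five comparison, because it reveals resistance that acts early.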